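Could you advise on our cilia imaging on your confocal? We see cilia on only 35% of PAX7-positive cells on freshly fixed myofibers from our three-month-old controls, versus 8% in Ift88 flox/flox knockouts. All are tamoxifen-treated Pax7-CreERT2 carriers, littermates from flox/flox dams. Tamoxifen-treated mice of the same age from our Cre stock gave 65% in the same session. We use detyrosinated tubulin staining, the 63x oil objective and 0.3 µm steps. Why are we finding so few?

The likeliest explanation is that your controls are conditional heterozygotes. A flox/flox dam passes a floxed allele to every pup, so Cre-positive littermates that are not knockouts are flox/+ and lose one Ift88 copy after tamoxifen. Getting 65% from your Cre stock in the same session shows that the confocal and staining can detect the cilia.

In adult satellite cells, losing one Ift88 copy can reduce both ciliation and muscle regeneration, so these controls probably understate your knockout effect in injury experiments too. The size of the deficit is uncertain, so confirm it in your colony. I would proceed in this order:

1. Plot the controls mouse by mouse and genotype them for the wild-type, floxed and deleted alleles. Values clustered around 35% fit a dosage effect. A mixture of high and very low values suggests misassigned knockouts.

2. Compare tamoxifen-treated, Cre-positive flox/+ and +/+ mice with treated Cre-negative flox/+ mice, using animals you already have if possible. If only the Cre-positive heterozygotes are low, losing one copy is the likely cause. If the Cre-negative mice are low too, suspect strain background or the floxed allele itself. Aim for at least four mice per group and 50 to 100 cells each, scored blind.

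3. Measure cilium length in your existing stacks, then add ARL13B and a centrosome marker such as gamma-tubulin to the next stain. This separates missing cilia from short or weakly labeled ones.

4. Confirm that the time from dissection to fixation was matched between groups. Satellite cells lose cilia as they activate, so a longer digestion or wait can lower the count.

Keep the 63x oil objective and 0.3 µm steps, with a pinhole of 1 Airy unit, pixels around 80 to 100 nm and stacks covering the whole cell.

For future cohorts, cross flox/+ to flox/+ with Cre in one parent. That gives you Cre-positive +/+ littermates as controls and lets you report heterozygotes separately as a partial-loss group.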